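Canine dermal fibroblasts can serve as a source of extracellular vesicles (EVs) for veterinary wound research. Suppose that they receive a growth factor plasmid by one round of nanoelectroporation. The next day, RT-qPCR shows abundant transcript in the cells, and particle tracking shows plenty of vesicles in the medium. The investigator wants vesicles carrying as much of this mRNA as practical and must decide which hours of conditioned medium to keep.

Measure vesicle mRNA and particle release separately, starting with the very first hours after poration. Packaging need not impose a long delay. Vesicle mRNA can peak alongside cellular mRNA at about 8 hours, ahead of peak particle release at about 12 hours. It can then drop quickly while expression and secretion remain high. The next-day measurements therefore cannot show that loading is still under way.

1. Set up cultures porated with plasmid, cultures porated with buffer and untreated cultures. Poration alone can raise particle release.
2. Collect and replace all the medium every 4 hours from poration to 32 hours. Keep the first collections, which may hold the richest vesicles.
3. Isolate small EVs from each collection by size exclusion and determine the total particle number, N.
4. Treat the extracted RNA with DNase and determine total transcript copies, M, against a synthetic mRNA standard curve. Run controls without reverse transcriptase before attributing an early signal to leftover plasmid.
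5. Calculate each interval's loading, M/N. For each possible stopping time, also calculate cumulative yield, ΣM, and pooled loading, ΣM/ΣN.
6. Stop where further intervals contribute many particles but few copies. A provisional window of 0–16 hours is reasonable. Test stopping at 8–12 hours if copies per vesicle matter more than total yield.
7. Verify that the pooled EVs contain full-length transcript and produce the growth factor in recipient cells.

Loading appears linked to the cell's response to poration, in which mTORC1 is suppressed and autophagy is activated. Recovery may explain the decline, although this has not been shown directly. Following phospho-S6 and LC3-II over the same intervals tests the idea.

The suggested hours rest on limited evidence from human cells, so let the canine measurements decide. Repeat them if the cargo or pulse settings change.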